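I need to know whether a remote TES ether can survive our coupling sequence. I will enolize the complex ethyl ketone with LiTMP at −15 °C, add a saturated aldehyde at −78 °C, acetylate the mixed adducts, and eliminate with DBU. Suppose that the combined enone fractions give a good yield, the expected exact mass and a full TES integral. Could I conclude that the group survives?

Sending a mixture through several steps can conceal variation, because its components may give different products that are then counted as one. Here, enolizing above −30 °C can produce about 3:1 E/Z, probably through a changed population of aldol diastereomers. A claim of pure E would therefore be unsafe, and anyone seeking it should warm only to −50 °C.

Your question, though, is whether the silyl group stays on. The E and Z enones have identical formulas and carry the same number of TES protons, and you are counting both in the yield. Any ratio of them gives the same answer.

So yes, that result would show that the ether tolerates these conditions. Run the test as written, and weigh and analyse the combined enone without separating the isomers.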